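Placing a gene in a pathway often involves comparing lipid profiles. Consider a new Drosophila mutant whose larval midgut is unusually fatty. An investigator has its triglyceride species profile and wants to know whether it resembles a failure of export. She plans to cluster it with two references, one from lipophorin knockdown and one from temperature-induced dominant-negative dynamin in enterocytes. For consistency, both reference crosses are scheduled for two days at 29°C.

A reference profile is useful only if it captures the state it is meant to represent. Lipophorin depletion gives sustained retention, but dynamin inhibition does not. Its droplets build up within 3 to 6 hours and are strongly reduced by 24, possibly because uptake also becomes impaired. A two-day reference could therefore represent a depleted gut, and a true export mutant might be wrongly classified for failing to match it.

Keep the long lipophorin knockdown, but harvest the dynamin reference at about 6 hours. Rear those larvae nearly to the required stage at 18°C, transfer them to prewarmed food, and give each reference its own identically shifted driver-only control. The window is based on qualitative imaging of second instars, so preferably stain a Nile red series at 0, 3, 6, 9, 12 and 24 hours and select the earliest time resembling lipophorin knockdown.

Confirm loading in siblings and normalise to polar lipid before clustering. Compare species proportions as well as totals, since a block lasting hours need not store as much as one lasting days.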